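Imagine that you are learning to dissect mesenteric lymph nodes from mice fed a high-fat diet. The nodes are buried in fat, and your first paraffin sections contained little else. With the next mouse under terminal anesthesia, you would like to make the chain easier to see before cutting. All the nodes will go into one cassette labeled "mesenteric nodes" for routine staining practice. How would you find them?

Most people would reach for Evans blue, and here they would be right. Spread out the mesentery and keep it moist. With a fine needle held flat and bevel up, inject about 10 µl of 2% dye beneath the serosa at several points along the intestine, looking for a small pocket each time. Wait a few minutes, follow the blue vessels into the fat, and dissect out the nodes they lead to. Your sections will confirm that you collected lymphoid tissue.

When would that choice mislead you? It would do so if you asked which node drains one short stretch of gut, because at this concentration the dye travels along the bowel, vessels and nodes and exaggerates the territory. You would then use Chinese calligraphy ink, which stays local and reaches the node in seconds. India ink or graphite would just sit at the injection site.

But notice where your tissue is going: every node ends up in the same cassette. You are assigning no node to any segment, and widespread color helps you find the chain. Use the blue dye.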